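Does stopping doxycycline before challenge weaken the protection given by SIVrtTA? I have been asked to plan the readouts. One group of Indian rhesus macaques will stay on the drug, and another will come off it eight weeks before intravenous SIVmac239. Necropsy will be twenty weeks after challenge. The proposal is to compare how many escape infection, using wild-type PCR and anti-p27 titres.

Those counts will tell me who escapes overt infection. They can't establish sterilising immunity, because node CD8+ T cells respond to challenge-specific Nef even among animals negative by both tests. With SIVrtTA, the spleen can also stain diffusely for Nef, though I have only anecdote to go on there. Both traces probably come from infection that was brought under control or cleared.

My priority is unchallenged vaccinees on each doxycycline schedule, necropsied at the same time after vaccination. Without their tissues I can't exclude cross-reactivity. I'll code all samples, including naive and wild-type-infected controls.

Spleens get KK77 staining. Live mesenteric node cells get 14 hours with challenge-specific Nef 15-mers (overlap 11, 5 µg/ml), then staining for IFN-γ, TNF-α, IL-2 and IL-17. My CD8+ cutoff is more than 0.01% above medium alone, per cytokine combination.

Similar reactions in unchallenged vaccinees would rule out reclassifying on that assay. If only challenged animals react, I'll report probable controlled or cleared infection by group, try an intermediate category for positive spleens, and list T-cell-only responders under their original classification.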